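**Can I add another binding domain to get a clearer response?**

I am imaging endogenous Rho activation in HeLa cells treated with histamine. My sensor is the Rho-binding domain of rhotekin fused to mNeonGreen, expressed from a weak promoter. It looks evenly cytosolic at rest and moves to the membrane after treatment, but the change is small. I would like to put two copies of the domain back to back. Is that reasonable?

**Best answer**

Yes, build the double version. Two linked domains can hold on to a membrane carrying active Rho better than one, so more sensor should leave the cytosol.

Direct repetition causes trouble with the Cdc42-binding CRIB domain of WASp. Two adjacent copies sit on the plasma membrane before stimulation, even with a weak promoter, which is why people separate them with the fluorescent protein or put one copy on a dimeric tag. Your domain comes from rhotekin, for which repetition works, so you have no need for that redesign.

Keep your weak promoter, since excess unbound sensor hides relocation. As with any new construct, take resting images alongside free fluorescent protein. Then record the single and double versions under the same histamine treatment at similar expression levels.

Subtract background and calculate percent cytosolic depletion as 100 × (1 − after/before). Confirm that the membrane-to-cytosol ratio rises, and include a membrane marker so that contraction does not pass for recruitment. If the double version gives the expected improvement, use it for your experiments.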